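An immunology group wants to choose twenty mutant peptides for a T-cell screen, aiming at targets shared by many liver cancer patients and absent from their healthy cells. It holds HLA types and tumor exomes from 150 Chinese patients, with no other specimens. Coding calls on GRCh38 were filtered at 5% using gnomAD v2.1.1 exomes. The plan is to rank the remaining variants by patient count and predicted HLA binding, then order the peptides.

A peptide is tumor-specific only if the patient's healthy cells lack it, so begin with how an inherited variant could reach this ranking.

1. Tumors carry their hosts' alleles. Under random mating, an autosomal allele of frequency p occurs in a fraction 1 − (1 − p)² of people. At p = 0.5, that is three quarters of patients.

2. The filter removes it only if a matching record exists and exceeds 5%. A large database makes recorded frequencies precise, but cannot guarantee a record. Liftover, coverage, indel calling and quality control are all plausible sources of gaps.

3. An omitted common allele therefore survives in all its carriers, and ranking by patient count promotes exactly these errors. The main remedy follows: normalize the calls and annotate with current ancestry-matched frequencies, storing missing separately from zero.

4. Resources have different gaps, so take the highest available frequency across current gnomAD exomes and genomes, ExAC, 1000 Genomes and Chinese panels. Remove the variant if that maximum exceeds 0.05.

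5. To isolate the release effect, hold the calls fixed and calculate 100 × (new removed − old removed) / old removed. Break the gain down by variant type and by formerly absent versus below threshold. Allow for tens of percent, with smaller gains from additional sources. Support for these sizes is limited, so rely on your own calculation.

6. Gaps can persist, so look up highly recurrent survivors and shortlisted targets in a further local resource.

7. Each added database can also discard real mutations. Examine quality flags and allele numbers, especially for variants common only in exomes. If ancestry-matched normals can be obtained, process them identically and compare classifications.

8. Inherited heterozygous variants tend to occupy half the reads. Divide the carriers with allele fractions of 40–60% by all carriers, and flag ratios above one half as possibly germline.

Now rank the peptides, treating somatic status as provisional until matched normal tissue is tested.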